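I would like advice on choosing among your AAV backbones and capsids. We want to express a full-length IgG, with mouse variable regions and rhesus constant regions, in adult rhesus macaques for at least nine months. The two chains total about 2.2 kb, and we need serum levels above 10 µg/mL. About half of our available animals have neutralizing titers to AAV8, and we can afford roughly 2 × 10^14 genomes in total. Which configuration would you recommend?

I'd use single-stranded AAV9 intramuscularly, carrying a compact CMV or CBA promoter, both chains linked by furin-P2A, a short WPRE and polyA. That fits within 4.7 kb. Add three miR-142-3p target sites to limit anti-drug antibodies, your main threat, and the Fc LS substitutions to extend half-life. Keep your mouse variable regions, which can last nine months in this format without immunosuppression.

Give about 2.5 × 10^12 genomes/kg across several sites, which covers ten 8 kg animals. Screen for AAV9 neutralization first, since AAV8 titers often cross-react. AAV1 is a good alternative if more animals are negative for it, while AAV8 with a liver promoter suits intravenous dosing of seronegative animals.

Exceeding 10 µg/mL is realistic but varies between animals and antibodies, so pilot two or three for twelve weeks. A small anti-drug response near peak expression can subside unaided. If it keeps rising while serum levels collapse, consider transient rapamycin or framework grafting for the rest.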